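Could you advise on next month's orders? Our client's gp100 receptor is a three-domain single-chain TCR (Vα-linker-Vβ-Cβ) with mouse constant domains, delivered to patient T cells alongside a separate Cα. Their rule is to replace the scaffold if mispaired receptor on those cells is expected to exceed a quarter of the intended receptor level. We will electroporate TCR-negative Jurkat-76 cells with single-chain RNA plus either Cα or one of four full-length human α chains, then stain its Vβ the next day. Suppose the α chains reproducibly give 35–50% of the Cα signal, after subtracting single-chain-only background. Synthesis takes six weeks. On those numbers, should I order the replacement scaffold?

It helps to begin with why Jurkat-76 cells are useful. They have CD3 but no receptor chains of their own, so surface Vβ tells you that the chains you supplied have assembled. That makes them a good test of whether a pairing is possible. Your client's rule concerns how much of that pairing happens in a patient's T cell.

Several doubts about the measurement are small. Subtracting the single-chain-only signal accounts for material reaching the surface without a partner. Next-day staining suits RNA expression, and the same Vβ is stained throughout. Four α chains are a small sample of the repertoire, but agreement among them argues against one peculiar chain. I would therefore believe that human α can pair with this scaffold.

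Now consider what each chain has to compete with. In your mispairing samples, human α is the single chain's only available partner, and the single chain is the only partner for human α. In a patient's cell, the supplied mouse Cα is also present, and mouse constant domains tend to pair preferentially with each other. The endogenous α also has its own β chain to bind, and all these receptors compete for limited CD3, where mouse constant domains tend to do well.

Those differences should mostly reduce mispairing. Your 35–50% compares two separate, uncontested assemblies, so it is not the ratio the client specified. A fall of about half would bring even the highest value to the limit, and competition on both sides could readily do more. A shortage of Cα could preserve mispairing, however, and total Vβ staining would not reveal it, because both products carry Vβ.

Do not order the replacement on those numbers. I think mispairing in patient cells is more likely than not below a quarter, although that is unproven. Before telling the client the scaffold passes, measure surface single chain associated with human α versus mouse Cα by co-immunoprecipitation, using primary T cells given both components at the intended ratio.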